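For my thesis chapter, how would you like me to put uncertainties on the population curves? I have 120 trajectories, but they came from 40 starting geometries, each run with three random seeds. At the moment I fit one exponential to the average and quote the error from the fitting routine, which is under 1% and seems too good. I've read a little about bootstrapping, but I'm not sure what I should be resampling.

Resample the 40 starting geometries, keeping each one's three trajectories together, since runs sharing a geometry aren't independent. Your fitting error is too small because it treats strongly correlated time points as independent measurements.

Draw 40 geometries with replacement, average their trajectories and refit. Repeat about 2,000 times. The 2.5th and 97.5th percentiles at each time give a pointwise 95% band for the curve, and the same percentiles of the fitted lifetimes give the interval to quote around your original fit. Roughly ±20% would be unsurprising, or more if few trajectories decay.

Check the residuals for a delay or second component, and state that the interval covers sampling error only. If you need it tighter, add new geometries before more seeds.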